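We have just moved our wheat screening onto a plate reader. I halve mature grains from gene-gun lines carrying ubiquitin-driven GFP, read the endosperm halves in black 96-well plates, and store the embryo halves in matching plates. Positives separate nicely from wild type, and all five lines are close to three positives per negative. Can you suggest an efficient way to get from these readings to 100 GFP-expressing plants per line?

Your matching plates make the essential check easy. Germinate one full plate of embryo halves per line, negative wells included, and inspect the seedlings for GFP beside wild type. The reader reports only what endosperm expresses. In bombarded wheat, the embryo of the same grain may stay dark despite a constitutive promoter and a good 3:1 ratio.

For each line, divide the number of fluorescent seedlings from positive wells by all seedlings from positive wells. Divide 100 by this fraction to find how many positive halves to sow, then add a germination margin. If all n positive wells agree, the failure rate could still be about 3/n at 95% confidence, or 5% for 60 wells.

A loss of around one in ten is a reasonable first guess, though it is unverified for mature grain with your promoter. Many lines lose hardly any, and an occasional line gives no expressing seedlings and must be replaced. Keep all five for now, pot only seedlings you have seen fluoresce, genotype dark ones by PCR, and confirm expression next generation.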